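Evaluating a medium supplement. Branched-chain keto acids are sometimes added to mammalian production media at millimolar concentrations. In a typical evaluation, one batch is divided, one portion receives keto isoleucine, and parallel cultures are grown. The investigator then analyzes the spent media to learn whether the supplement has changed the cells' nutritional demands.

Most people begin by subtracting both spent concentrations from one shared starting value. However, keto isoleucine can deplete riboflavin before inoculation, so this inflates uptake and hides a second difference between the cultures. At 10 mM, more than half may disappear, although that magnitude is poorly established. Thiamine, by contrast, forms adducts yet remains essentially undiminished.

Measure riboflavin in each finished medium against a labeled internal standard. Calculate uptake from each medium's own value, deducting further losses seen in cell-free incubations. Where the media differ, restore the vitamin, verify its level and repeat the comparison.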